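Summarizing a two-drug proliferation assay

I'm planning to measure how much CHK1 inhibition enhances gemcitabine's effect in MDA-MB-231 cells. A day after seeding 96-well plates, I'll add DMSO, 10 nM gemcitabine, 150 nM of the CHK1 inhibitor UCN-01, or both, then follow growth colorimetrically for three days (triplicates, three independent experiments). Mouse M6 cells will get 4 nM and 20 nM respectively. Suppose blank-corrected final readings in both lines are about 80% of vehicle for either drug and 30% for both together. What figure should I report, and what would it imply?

You need a reference for what the drugs would do without interacting. If each independently leaves 80% of the vehicle signal, together they should leave 0.8 × 0.8, or 64%. Your 30% is less than half of that.

Could the assay itself create the gap? If your dye measures metabolism or protein, cells arrested by gemcitabine can enlarge and give more signal each. That tends to understate inhibition, and a false interaction would require the combination to roughly halve the signal per cell beyond the separate drug effects. Overgrown vehicle wells could also compress the single-drug effects, but that would take substantial saturation, which your three-day growth curves should reveal. DMSO, matched across wells at around 0.1% or less, is very unlikely to contribute much.

UCN-01 also does more than its intended job, inhibiting PKC and PDK1 at concentrations overlapping yours. That leaves the measured enhancement intact but limits how firmly you can attribute it. CHK1 remains the likeliest explanation, because gemcitabine stalls replication forks that depend on CHK1, and you see the same effect with only 20 nM in M6. A selective inhibitor or CHK1 knockdown would secure the attribution.

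Report 70% inhibition against 36% expected under Bliss independence, an excess of 34 percentage points, calculated per experiment for each line. Equivalently, gemcitabine lowers the signal by 20% alone but by 62.5% in the presence of UCN-01, leaving about 2.1-fold less than independence predicts. This implies synergy at the tested doses in both lines, consistent with CHK1 inhibition sensitizing cells to gemcitabine. A combination index would need dose-response curves, and the final reading alone does not distinguish killing from arrest.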